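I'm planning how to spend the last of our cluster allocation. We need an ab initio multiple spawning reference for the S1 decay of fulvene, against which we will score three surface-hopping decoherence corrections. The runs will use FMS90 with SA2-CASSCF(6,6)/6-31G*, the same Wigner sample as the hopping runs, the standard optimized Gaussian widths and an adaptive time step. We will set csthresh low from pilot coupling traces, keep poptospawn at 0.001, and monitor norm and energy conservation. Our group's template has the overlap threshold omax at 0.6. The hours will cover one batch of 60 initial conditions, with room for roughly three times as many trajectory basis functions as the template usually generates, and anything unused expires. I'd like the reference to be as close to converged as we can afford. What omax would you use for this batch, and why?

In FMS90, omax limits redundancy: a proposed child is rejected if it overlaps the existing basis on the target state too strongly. Before spending your headroom on a higher value, though, we need to ask whether that is its only job. It has a second one, which showed up in test calculations and couldn't be guessed from the method. The same number is the minimum overlap a child must have with its parent at the spawning point. Raising it loosens the redundancy test but tightens the parent test, so near 0.9 useful spawns can be refused and the decay artificially slowed. Near 0.1, the redundancy test can do similar damage. Norm and energy can be conserved in either case, and you could end up favoring whichever decoherence correction decays too slowly.

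I would keep omax at 0.6, within the empirical working range of about 0.4 to 0.6. Put the spare capacity into lowering csthresh further, since that parameter does converge as it decreases. The range has had limited testing, so repeat a few identical initial conditions at 0.5 and compare the S1 populations and accepted spawns. If they differ, find out which test is rejecting the children.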